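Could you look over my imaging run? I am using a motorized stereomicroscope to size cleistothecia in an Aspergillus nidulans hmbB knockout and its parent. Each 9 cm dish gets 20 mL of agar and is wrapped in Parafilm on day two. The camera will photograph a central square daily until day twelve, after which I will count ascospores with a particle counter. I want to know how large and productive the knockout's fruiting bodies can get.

Change the plates before programming the stage. Pour 40–45 mL of complete medium per dish and leave the lids unwrapped throughout. Sealing suits wild type, but this knockout seems to need only partial oxygen restriction. Wrapped plates and shallow unwrapped ones both give miniature, almost empty bodies, and your parent would give no warning.

1. Match veA backgrounds and incubate at 37 °C in the dark, outside any airtight chamber. Replace daily photography with separate plates for weeks two, four and six.
2. Leave the colony a free edge and tile images around it. The few bodies reaching about 200 µm develop there, outside your central square. Report their frequency and size apart from the miniatures.
3. Clean and crush at least ten individually. Expect roughly ten thousand spores each at four weeks and ten times that at six, although viability drops from very low to essentially nil.
4. Verify the counter by microscopy, because defective bodies release reddish granules.

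Oxygen's role is inferred and the best depth may depend on your dishes, so image wrapped and shallow unwrapped controls too.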